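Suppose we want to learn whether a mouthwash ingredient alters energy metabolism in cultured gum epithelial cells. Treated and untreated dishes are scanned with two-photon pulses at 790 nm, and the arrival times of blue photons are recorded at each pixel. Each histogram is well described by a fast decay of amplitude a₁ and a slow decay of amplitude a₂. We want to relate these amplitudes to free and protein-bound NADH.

Overlapping emitters add. Let free NADH, bound NADH, and epithelial keratin contribute amplitudes F, B, and K. Keratin's lifetime, about 1.5 ns, resembles bound NADH's, so a good fit merges them, giving a₁ ≈ F and a₂ ≈ B + K. Defining k = K/(B + K) gives

a₁/a₂ ≈ (1 − k)F/B.

Because k is unknown, this ratio is only apparent. Since k increases steeply from about 780 nm, reduce it by exciting at 720–750 nm. Then scan 725–810 nm alongside keratin-free cells, where lengthening toward 1.5 ns in the gum cells alone implicates keratin. Finally, immunoblot for keratin, because treatment could change K.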